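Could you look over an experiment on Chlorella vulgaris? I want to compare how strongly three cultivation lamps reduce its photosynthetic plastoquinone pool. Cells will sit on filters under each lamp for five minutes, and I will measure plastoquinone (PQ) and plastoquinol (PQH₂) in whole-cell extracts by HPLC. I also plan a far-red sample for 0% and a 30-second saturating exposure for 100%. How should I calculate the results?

First find out whether your lamps can outdo your 100% sample. In photoautotrophic Chlamydomonas, five minutes of weak white light favoring photosystem II leaves roughly two-thirds of all PQ reduced, while 30 seconds of saturation reaches about half, even with DBMIB blocking reoxidation. That is known for one CO₂-supplemented strain lit on filters and isn't established for Chlorella, so build in a check.

1. Divide each replicate culture between two filters, keeping handling times equal.
2. Saturate one, and give the other five minutes under your most reducing lamp.
3. Calculate F = PQH₂/(PQ + PQH₂). A consistently higher F under the lamp means that the reference is no upper limit for your cells.

If so, a first remedy to try is presenting F as the leading result. It needs no references, although it counts stored PQ along with the photosynthetic pool. Follow it with 100 × (F − F_ox)/(F_red − F_ox), where F_ox is the far-red value and F_red the saturating one. Clipping could make different lamps look identical, so keep every value above 100%.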